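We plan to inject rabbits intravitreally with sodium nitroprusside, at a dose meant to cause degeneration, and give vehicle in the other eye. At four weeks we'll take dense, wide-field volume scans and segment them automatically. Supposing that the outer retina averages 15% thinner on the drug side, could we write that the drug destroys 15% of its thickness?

Missing a patchy lesion is the familiar worry, but dense, wide scans largely take care of that.

Your sentence, though, turns a difference within an animal into an absolute loss. The two agree only if the comparison side is unaffected, because shared damage is invisible in a difference. Your 15% could equally be a 32% loss set against a 20% loss in the vehicle eye, and you'd be reporting less than half the effect.

Ground squirrels given damaging nitroprusside doses can develop lesions in the vehicle eye too. The evidence is scant and the cause unexplained, so treat it as a possibility in rabbits.

As designed, you could say only that treated eyes were 15% thinner than fellow eyes, which may underestimate the effect. To say more, scan both eyes beforehand and randomize some rabbits to vehicle in both. Calculate 1 − follow-up/baseline thickness for each eye, and subtract the control animals' mean loss from that of the drug eyes. Repeat the comparison for the fellow eyes, counting any with lesions, to learn whether they were spared.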